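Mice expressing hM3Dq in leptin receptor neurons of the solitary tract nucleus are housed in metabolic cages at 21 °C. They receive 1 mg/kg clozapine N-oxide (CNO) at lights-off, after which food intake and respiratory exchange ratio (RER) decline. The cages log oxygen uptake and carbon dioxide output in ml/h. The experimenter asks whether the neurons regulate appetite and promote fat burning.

Begin with RER = VCO2/VO2. Being a ratio, it carries no information about total metabolic rate. Fat oxidation in mg/h is 1.67 × (VO2 − VCO2), which rearranges to 1.67 × VO2 × (1 − RER). If VO2 halves while (1 − RER) doubles, RER falls with no extra fat burned.

Torpor moves both terms in those directions and also reduces eating. Since 1 mg/kg can excite brainstem neurons enough to approach that state, intake and RER alone cannot establish specific control.

We therefore need quantities on which the explanations disagree. These are body temperature and expenditure, calculated in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000. Suppression may be brief, so calculate expenditure hourly and read temperature before dosing and 2 and 24 hours later.

Finally, suppression depends on activation strength, so weaker activation may leave only the specific effect. Compare vehicle with 1, 0.3, 0.1 and 0.03 mg/kg, and rest the claim on the lowest effective dose sparing both quantities. No equation guarantees that such a dose exists. If it does not, report the effects jointly.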